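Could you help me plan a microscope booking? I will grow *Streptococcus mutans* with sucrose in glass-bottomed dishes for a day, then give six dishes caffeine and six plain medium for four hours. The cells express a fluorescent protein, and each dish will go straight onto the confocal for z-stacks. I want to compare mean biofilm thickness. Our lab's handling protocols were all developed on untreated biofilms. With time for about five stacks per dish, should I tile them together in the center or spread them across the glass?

A quick mosaic of the center could pass off one unusually thick or thin patch as the whole biofilm. Neighboring fields tend to resemble each other, so five separated stacks will give you a better estimate of the mean.

Caffeine does complicate some experiments like yours. In an *irvR*-overexpressing strain of *S. mutans*, four hours of exposure can make established, sucrose-grown biofilms resist sonication, so a routine that disperses controls leaves aggregates in treated samples. That matters when a measurement needs single cells, as colony counting does. Your biofilms go onto the microscope intact, so there is no dispersal step to recalibrate.

You can follow the ordinary procedure.

1. Choose five positions before looking at any sample, such as the center and four points halfway to the edge of the glass. Use them in every dish.
2. Stagger the treatments so that each dish is imaged at four hours, and alternate caffeine dishes with controls.
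3. Set laser power and gain to show the upper layers without saturating the lower ones. Keep those settings, the objective and the z-step constant.
4. Start each stack just below the glass surface and finish above the tallest structure. Check that the signal does not fade out before the true top.
5. Apply one thresholding rule throughout. At each horizontal position, measure the distance from the glass to the highest biofilm signal, and average those distances over the field.
6. Average the five fields to get one value per dish. Compare the six treated values with the six control values, and report the difference with a confidence interval. Fields within a dish are not independent replicates.

Keep your existing handling protocols, and spread the stacks across the glass.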